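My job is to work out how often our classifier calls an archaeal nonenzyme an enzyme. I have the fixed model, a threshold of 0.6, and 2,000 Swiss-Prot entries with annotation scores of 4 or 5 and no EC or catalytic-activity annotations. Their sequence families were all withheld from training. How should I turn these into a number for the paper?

Leakage from homologues is the obvious concern, but withholding whole families covers that.

What I lack is any positive reason to believe the negatives. Silence in a record can mean "false" or "not written here", and counting both as false charges a test for some of its right answers. Any enzymes among my 2,000 would tend to make the model look less specific than it is. I don't know how common they are in this archaeal set, so I can't just subtract a correction.

Those empty fields don't establish nonenzyme status, whatever the annotation score. I'll grade every entry from its remaining annotations before opening the predictions. Explicit catalytic terms mean enzyme, suggestive names or families mean likely enzyme, a known noncatalytic role with no catalytic evidence means nonenzyme, and thin or conflicting evidence means uncertain. The paper will show size, mean probability and fraction flagged for each grade. Alongside the overall call rate, I'll give the rate for supported nonenzymes both alone and pooled with the uncertain entries, since the clear cases may also be the easy ones.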